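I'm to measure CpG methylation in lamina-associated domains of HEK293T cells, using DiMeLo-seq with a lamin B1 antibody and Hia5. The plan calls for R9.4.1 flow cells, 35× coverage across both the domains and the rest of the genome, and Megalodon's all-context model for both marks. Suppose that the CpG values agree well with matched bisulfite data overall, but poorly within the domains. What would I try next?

Thin coverage is the usual suspect, but the domains will be read as deeply as everything else.

What does set them apart is that I'll have put a second modification beside the one I'm measuring. When two things alter the same signal, software that recognises each alone can stumble on the pair, probably because the combined pattern is unfamiliar. Having an output for each is no guarantee.

Here the signal is pore current, and Hia5 deposits 6mA most heavily in my domains. I can't say whether the CpG values would run high or low, but I could mistake either error for a property of lamina-bound DNA.

So I'd change the caller before sequencing more. Megalodon's all-context model loses much of its CpG accuracy on adenine-methylated reads, while hidden Markov model callers hold up even without modelling 6mA. I'd basecall with Guppy's high-accuracy model, align with minimap2, and run Nanopolish, counting log-likelihood ratios of 1.5 or more as methylated and −1.5 or less as unmethylated. Intermediate calls would be excluded. I'd call 6mA separately with nanoHiMe in windows of about 50 bp, then repeat the bisulfite comparison inside and outside the domains.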